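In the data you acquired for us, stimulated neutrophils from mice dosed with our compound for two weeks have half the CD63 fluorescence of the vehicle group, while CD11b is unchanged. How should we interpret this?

The leading interpretation is reduced primary (azurophilic) granule release. CD11b comes from more easily mobilised compartments, so its preservation argues against a general activation defect, provided it rose normally on stimulation. I'm going on your summary, without the files here to check.

There are four alternatives to exclude:

- The compound may dampen signalling generally, with CD11b already saturated by a strong stimulus. A stimulus titration would reveal a CD11b defect at lower doses.
- Resting surface CD63 may be lower, as can happen when kinase signalling is disrupted. Compare each mouse with its own unstimulated cells. A lower baseline with a preserved fold rise may reflect altered resting traffic.
- The cells may contain less CD63 or be less mature, since two weeks spans neutrophil development. Compare total CD63 in permeabilised resting cells, lysate MPO, blood counts, and Ly6G and CD101 staining.
- The difference may be technical if the groups were run separately. Check acquisition dates and viability, treating each mouse as one replicate.

Next, I'd stimulate cells from both groups side by side with 5 µg/mL cytochalasin B for 5 minutes, then 0.1 to 10 µM fMLF for 15 minutes. Measure CD63 alongside MPO release as a percentage of total content. CD63 also travels on other vesicles, so a halved signal could hide a much stronger block of release. Normal stores with lower fractional release support a secretion defect, whereas low stores with normal fractional release suggest altered granule formation.

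Also treat naive neutrophils with the compound for 30 minutes. Inhibition there would support a direct effect, while none would point towards a metabolite or changes arising in vivo.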